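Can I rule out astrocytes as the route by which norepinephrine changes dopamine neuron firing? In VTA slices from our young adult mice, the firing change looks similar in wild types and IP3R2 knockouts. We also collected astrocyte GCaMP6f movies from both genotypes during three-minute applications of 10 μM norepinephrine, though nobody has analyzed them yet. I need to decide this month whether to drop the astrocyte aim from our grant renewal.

The usual argument treats the knockout as a mouse with silent astrocytes, but VTA astrocytes can release stored calcium without IP3R2. What remains might be enough to affect firing, so analyze your movies before deciding.

Start with the wild types. Your dose can recruit nearly every soma, yet labs disagree for unknown reasons, and responses may be absent even at 40 μM. If yours are flat, test hippocampal astrocytes as a positive control and leave the knockouts uninterpreted for now.

If they respond, calculate ΔF/F0 = (F − F0)/F0 with F0 fixed before the drug, since a sliding baseline can erase a plateau. Mark onset where the whole field exceeds its baseline mean by two standard deviations. Compare maximum amplitude, area and shape over the next minute.

Most knockout somata may still respond, with a sustained rise around a third as high as the wild-type oscillations. Evidence for that is limited, so let your traces decide. If a response persists, keep the aim and propose astrocyte-specific α1 receptor knockdown as a more direct test.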